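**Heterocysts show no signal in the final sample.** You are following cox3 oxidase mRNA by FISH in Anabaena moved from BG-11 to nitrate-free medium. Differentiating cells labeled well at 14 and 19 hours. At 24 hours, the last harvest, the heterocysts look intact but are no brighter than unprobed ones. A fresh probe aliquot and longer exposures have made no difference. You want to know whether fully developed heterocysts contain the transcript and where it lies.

1. **Extend the experiment to about 48 hours.** Detectability does not necessarily keep falling with age. Expect good labeling up to roughly 20 hours, a possible gap near 24, and a chance of labeling mature cells a day later. The young envelope probably defeats permeabilization until it ages, which fresh probe would not fix. Retain your earlier harvests and try 30 and 40 hours as well, since the start of recovery is unknown.
2. **Establish the maturity of late positives by appearance.** Dim pigment alone suggests a proheterocyst, whereas dim pigment plus a thick brightfield envelope indicates a mature heterocyst. Writing them all off as newcomers would discard the cells you want. Give the proportion labeled per class at every harvest.
3. **Use the full ethanol treatment throughout.** Follow formaldehyde with 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, then one more hour at room temperature.
4. **Verify probes and optics.** Use 40–48 TAMRA 20-mers on an abundant target, ideally 1,000 bases or longer. Illuminate at 561 nm, reading TAMRA at 565–580 nm and pigments at 660–700 nm. Check specificity in a mutant missing the probed region, as a downstream insertion may still label normally.
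5. **Handle background by cell type.** Vegetative signal is probe − k × pigment, with k being probe divided by pigment in unprobed vegetative cells. Heterocysts have an unstable ratio, so compare them semiquantitatively with unprobed heterocysts at the same stage.
6. **Test the gap before explaining it.** Signal that vanishes and returns need not mean transcription stopped and restarted. Failed ribosomal RNA labeling alongside persistent transcript in extracted RNA points to poor access.

These times rest on limited evidence, and the permeability change has not been measured directly. Remap them whenever strain, growth conditions or permeabilization change, and allow that cells regaining signal may be an older subset.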